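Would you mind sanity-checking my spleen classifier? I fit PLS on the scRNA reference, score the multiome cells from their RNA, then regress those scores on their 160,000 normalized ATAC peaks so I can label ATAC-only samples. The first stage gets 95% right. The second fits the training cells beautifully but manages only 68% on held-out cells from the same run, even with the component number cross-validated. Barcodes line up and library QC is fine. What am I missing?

Your second stage is most likely overfitting, and I'd first replace the peaks with gene activity scores. With 160,000 sparse peaks and far fewer cells, PLS can find directions that reproduce almost any training scores from noise. It uses the response to build each component, so even the first few can overfit, and cross-validating their number can't fully protect you.

Count fragments over each gene body plus 2 kb upstream, normalize, and refit against the same continuous RNA scores, retuning the components. Most peaks go undetected in any one cell, so pooling by gene can remove more noise than signal. Peaks may still win for subtypes distinguished by distal enhancers, so compare balanced accuracy on the same held-out cells.

If the gap remains, reduce the peaks without the labels. Drop peaks seen in fewer than about 10 to 20 cells, apply TF-IDF and SVD, and keep 30 to 50 LSI components, removing any that strongly track depth (usually the first). Then fit ridge regression from those to your RNA scores, choosing the penalty and dimensions by cross-validated balanced accuracy. Learn the peak filter, IDF weights and loadings within each training fold and project the held-out cells. Avoid scaling individual peaks to unit variance, which amplifies the rarest ones. If overfitting is the problem, training accuracy should fall while held-out accuracy rises.

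If both end up mediocre, look at the confusion matrix. Errors among close relatives, such as T cell subsets or follicular and marginal zone B cells, suggest limited ATAC resolution. Classify lineage first, then recompute LSI within each lineage and merge whatever still won't separate. If rare types are being swallowed by common ones, try class-weighted multinomial logistic regression, since squared error on scores favours abundant populations.

Also check where the 95% came from. If it was measured on the scRNA reference, it may not hold for the multiome's nuclear RNA, leaving you with noisy targets. Inspect markers in those cells and train on the confident calls. A quick nearest-neighbour classifier in LSI space helps separate these possibilities: if it clearly beats 68%, the regression was at fault, whereas a similar result points towards peak sparsity, labels or resolution.

For the ATAC-only samples, count the same gene regions or peaks and reuse the saved transformation. Same-run validation will be optimistic, so hold out another donor or run if you can. Seurat bridge integration is a good fallback using the data you already have, and gene activity is worth trying there too.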